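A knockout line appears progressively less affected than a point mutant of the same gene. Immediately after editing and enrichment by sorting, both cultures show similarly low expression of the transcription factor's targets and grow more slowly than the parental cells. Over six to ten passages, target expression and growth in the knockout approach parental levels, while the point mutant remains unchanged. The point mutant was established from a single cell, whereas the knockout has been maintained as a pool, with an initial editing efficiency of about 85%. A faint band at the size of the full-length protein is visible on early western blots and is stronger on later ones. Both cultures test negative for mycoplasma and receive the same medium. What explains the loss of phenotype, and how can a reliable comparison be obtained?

Cells with a functional allele are almost certainly overtaking the knockout pool. They grow faster, which explains the returning full-length band and argues against compensation. The clonal point mutant has no such competitors.

1. Confirm by sequencing the target site in early and late passages. Expect wild-type alleles or small in-frame indels to increase.
2. Sort single cells from the earliest stock, and keep the slow colonies, which are likelier to be true knockouts.
3. Choose three clones with all alleles disrupted and no detectable protein, and freeze them early.
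4. Compare these with several independent point mutant and control clones at matched passage, and confirm by wild-type rescue.

If knockout clones won't grow, assay fresh pools within two or three passages, or use an inducible degron.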